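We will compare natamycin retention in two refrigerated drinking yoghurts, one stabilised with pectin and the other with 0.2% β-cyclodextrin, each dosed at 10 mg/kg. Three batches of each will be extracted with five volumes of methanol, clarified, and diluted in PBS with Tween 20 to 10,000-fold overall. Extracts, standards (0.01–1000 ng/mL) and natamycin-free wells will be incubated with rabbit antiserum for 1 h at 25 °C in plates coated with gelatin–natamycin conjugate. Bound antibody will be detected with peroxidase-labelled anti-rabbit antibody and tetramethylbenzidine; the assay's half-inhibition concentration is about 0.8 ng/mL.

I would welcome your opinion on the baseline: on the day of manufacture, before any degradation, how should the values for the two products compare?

β-Cyclodextrin can complex natamycin, so it could in principle hide some from the antibody. However, methanol extraction weakens inclusion complexes, and the 10,000-fold dilution takes cyclodextrin from about 1.8 mM to at most 0.18 µM. Even with a generous binding constant of 10⁴ per molar, only about 0.2% of the natamycin would be complexed in the well. Pectin largely precipitates in methanol, and residual solvent and yoghurt components become negligible after dilution.

Both extracts should contain about 1 ng/mL, close to the half-inhibition point, where the assay measures well. The two products should therefore give the same baseline within assay and batch variation, near 10 mg/kg less any small extraction loss.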